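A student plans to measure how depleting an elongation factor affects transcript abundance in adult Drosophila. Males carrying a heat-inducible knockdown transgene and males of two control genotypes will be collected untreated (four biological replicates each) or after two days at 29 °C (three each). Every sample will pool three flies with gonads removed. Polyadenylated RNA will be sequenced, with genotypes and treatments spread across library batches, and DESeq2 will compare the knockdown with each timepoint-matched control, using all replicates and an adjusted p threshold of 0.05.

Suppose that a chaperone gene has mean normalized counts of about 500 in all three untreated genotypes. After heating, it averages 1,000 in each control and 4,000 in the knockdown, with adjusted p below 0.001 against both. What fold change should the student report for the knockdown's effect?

The obvious reading is a fourfold increase, since the heated knockdown averages 4,000 counts and each heated control averages 1,000. The knockdown does rise eightfold from its untreated level, but the controls double with heat alone. Dividing eight by two leaves the same fourfold effect, and the equal untreated counts show that the genotypes did not start out different.

Could having four untreated replicates but only three heated ones distort this? Fewer replicates give less precise estimates and less power, so a modest effect might reach significance in one condition and miss it in the other. That would matter if the student were comparing the lengths of the two gene lists, or relying on a borderline call. Here, however, each heated comparison is three samples against three. DESeq2 accounts for replicate number in its standard errors, and an extra untreated sample does not push the heated ratio in either direction. The gene is also well expressed, and its large difference reaches an adjusted p below 0.001 against both controls.

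The straightforward reading holds. The student should report that the chaperone transcript is about fourfold more abundant in the knockdown than in either timepoint-matched control after two days at 29 °C, which is a log2 fold change of about 2.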